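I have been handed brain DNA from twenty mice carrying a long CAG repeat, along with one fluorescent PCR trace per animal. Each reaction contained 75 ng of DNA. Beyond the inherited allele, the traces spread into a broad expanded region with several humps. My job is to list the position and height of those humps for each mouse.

Would a second PCR give me the same humps? Even with 10,000 genomes added, they can move and change height, possibly because few long templates amplify. The evidence for this is thin, so I will measure the scatter myself.

I will run three to five independent PCRs for every mouse, since reinjecting a product only tests the instrument. After normalizing each trace to its area, I will fit Gaussians and match them across reactions. Each table entry gets a mean position and height, their standard deviations, and the number of reactions showing it. Inconsistent peaks get flagged.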